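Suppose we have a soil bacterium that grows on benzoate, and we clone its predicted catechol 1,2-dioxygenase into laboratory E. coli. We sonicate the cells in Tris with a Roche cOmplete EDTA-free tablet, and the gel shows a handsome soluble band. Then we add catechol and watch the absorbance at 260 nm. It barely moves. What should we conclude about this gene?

Most people add iron or doubt the annotation, but both moves leave the tablet untested. That cocktail, although EDTA-free, can remove over nine tenths of a yeast catechol dioxygenase's activity. This is known from one enzyme, so check yours. Split a fresh pellet, lyse it with and without cocktail, and assay promptly against empty vector. Never freeze the lysate, since storage also causes false negatives. Then add cocktail to some inhibitor-free lysate at the original dose and exposure time. If activity appears on omission and falls on addition, the gene works.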